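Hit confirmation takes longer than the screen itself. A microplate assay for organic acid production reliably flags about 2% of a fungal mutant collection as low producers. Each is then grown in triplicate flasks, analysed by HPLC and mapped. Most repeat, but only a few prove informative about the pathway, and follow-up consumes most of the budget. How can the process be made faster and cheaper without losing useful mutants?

Since most hits repeat, the saving lies in removing uninformative mutants before the flasks. Many are probably just poor growers, which a screen for low production concentrates.

- Retest in duplicate deep-well cultures, measuring biomass, residual sugar and acid. Prioritise strains that grow normally but make little acid per sugar consumed.
- Spot washed spores of purified hits onto minimal and rich media to flag auxotrophs and generally sick strains. Auxotrophs can survive even minimal selection after Agrobacterium transformation, possibly fed by background hyphae and bacteria. Set them aside if supplements restore both growth and acid.
- Run one HPLC sample per candidate, looking for accumulated intermediates or shifted by-products.
- Map early by pooled sequencing, and reserve triplicate flasks for one or two strains per gene, favouring independently hit genes, transporters and regulators.

Test these filters on your past hits to check that they retain the informative ones. Freeze everything, and advance slow growers with unusual acid profiles, since real pathway mutants can also grow badly.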